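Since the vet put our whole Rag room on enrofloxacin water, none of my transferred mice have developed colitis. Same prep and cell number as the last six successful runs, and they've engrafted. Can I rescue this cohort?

Possibly, provided they can come off the drug. Enrofloxacin has most likely suppressed the bacteria that drive the colitis, and the engrafted cells may still respond once those return.

- Ask the vet what is being treated and whether your cages can be exempted or moved. Substituting another antibiotic may block disease too.
- Two or three days after stopping, restore the flora, since withdrawal alone may not bring it back. With approval, gavage 200 µL of fresh fecal or cecal slurry, about 100 mg/mL, three times over a week, and add dirty bedding. Use untreated mice from a colony where the model works, or pretreatment material if you froze any.
- Compare old and current stool by Helicobacter PCR. If it has disappeared, choose positive donors that are free of whatever prompted treatment.
- Follow weight twice weekly and fecal lipocalin-2 weekly. Rising lipocalin-2 should give the earliest sign of success.

If nothing moves by six weeks after recolonization, take colon histology and start again with recipients colonized two to three weeks before transfer. I'd also restart if treatment must continue for more than a few weeks.

Treat a rescued cohort as exploratory, because its timing and flora won't match your six earlier runs. Once the model works again, bank cecal contents in glycerol at minus 80°C against the next room treatment.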